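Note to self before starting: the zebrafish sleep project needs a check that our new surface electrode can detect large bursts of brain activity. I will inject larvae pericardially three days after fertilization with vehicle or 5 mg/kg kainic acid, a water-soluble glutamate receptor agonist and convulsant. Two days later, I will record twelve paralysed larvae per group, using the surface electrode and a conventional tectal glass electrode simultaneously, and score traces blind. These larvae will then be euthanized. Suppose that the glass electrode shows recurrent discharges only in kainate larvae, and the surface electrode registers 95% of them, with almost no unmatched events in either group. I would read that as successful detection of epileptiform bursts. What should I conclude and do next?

Two days is a long wait after a water-soluble convulsant, so my first doubt is whether anything would be left to detect. But the supposed result answers that, because the glass electrode shows recurrent discharges only after kainate. Whether they reflect lingering drug or lasting excitotoxic injury does not matter for testing a detector.

Could both electrodes be recording something other than brain activity? Paralysis largely removes swimming artefacts. The heart keeps beating, and pericardial injection could damage it, but vehicle larvae had the same injection, and a continuing cardiac rhythm looks quite unlike episodic tectal discharges. Room interference should appear in both groups. Generous scoring could produce chance matches, but it would also leave many unmatched events, and blind scoring found almost none.

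The simultaneous recording itself deserves more thought. The glass electrode reaches the tectum through a hole in the skin, and I know from general physiology that larval skin is a substantial electrical barrier. Current escaping around the shaft could enlarge the signal at a nearby surface electrode. Every larva contributing to the 95% has that hole, whereas the sleep larvae presumably will not. Neither the vehicle group nor blinding tests this. The skin may seal well around a fine pipette, and large discharges are generally recordable through intact larval skin, so I regard this as a modest risk of overstating sensitivity. Still, once the larvae are euthanized, I cannot recover the comparison from their traces.

Since I have not started, I can address it through the order of recording, without extra animals. I will place the surface electrode first, record long enough to catch several bursts, then insert the glass electrode without moving it. Similar surface amplitudes and rates before and after would show that the puncture contributes little. Bursts becoming visible only afterwards would leave detection in intact larvae unproven.

I would conclude with good confidence that the electrode detects large epileptiform bursts. Provided they are already clear before insertion, I will count the check as passed and move on to the sleep recordings.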